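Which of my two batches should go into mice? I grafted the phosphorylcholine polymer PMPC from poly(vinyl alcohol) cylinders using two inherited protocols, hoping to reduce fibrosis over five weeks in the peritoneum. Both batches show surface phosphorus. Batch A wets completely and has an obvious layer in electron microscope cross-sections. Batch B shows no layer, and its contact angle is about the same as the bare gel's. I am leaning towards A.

Picking A for its wetting could give you far more fibrosis than bare gel, probably because micrometre brushes roughen the surface. B looks as a successful short brush should, with phosphorus present and wetting barely changed. Compare both with bare cylinders by optical profilometry at identical settings, and choose B if it is no rougher. To make such brushes reliably, include 50 mM sacrificial initiator with 500 mM monomer, limiting chains to about ten units. Implant bare controls too, because the evidence covers only one mouse strain, site and duration.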